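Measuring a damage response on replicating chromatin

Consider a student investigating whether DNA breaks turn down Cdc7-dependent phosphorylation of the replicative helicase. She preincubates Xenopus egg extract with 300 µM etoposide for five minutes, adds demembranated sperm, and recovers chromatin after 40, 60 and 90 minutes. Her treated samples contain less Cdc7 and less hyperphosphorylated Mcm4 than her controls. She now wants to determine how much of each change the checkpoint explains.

She must first reverse the order of addition, giving the sperm about 30 minutes to form nuclei before introducing etoposide. Earlier exposure immobilises topoisomerase II on decondensing chromatin, restricts nuclear growth and diminishes Cdc7 binding by a checkpoint-independent route.

Cdc7 is otherwise plentiful enough to mask checkpoint-driven dephosphorylation. Her Mcm4 result therefore probably reflects both effects together, even if caffeine reverses it.

As the evidence across laboratories is inconsistent, she should compare both schedules, verify checkpoint activation in each, and assess rescue by 5 mM caffeine separately for Cdc7 and Mcm4.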